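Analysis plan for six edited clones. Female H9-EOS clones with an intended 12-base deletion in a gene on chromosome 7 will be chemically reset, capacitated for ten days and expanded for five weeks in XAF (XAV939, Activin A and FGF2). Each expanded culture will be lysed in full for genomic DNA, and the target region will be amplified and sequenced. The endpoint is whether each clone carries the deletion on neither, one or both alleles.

The choice of expansion medium matters when reset and capacitated female cells need to keep an inactive X. These cells lose the XIST cloud and the H3K27me3 domain faster in XAF than in E8, and bulk XIST is gone after about seven weeks in XAF. A study of X-linked dosage would therefore call for E8, an early harvest and scoring of both marks.

Here, all the expanded cells become DNA for sequencing a site on chromosome 7. Losing inactive X marks does not change that autosomal sequence, so it cannot alter the endpoint.

We will amplify the target from each clone and from unedited parental DNA, sequence the products and align them to the reference. Calls will record the boundaries of the deletion and any remaining unedited sequence. Apparent homozygotes will receive the usual copy number check, since a larger deletion can prevent one allele from amplifying.

Neither XIST measurement nor H3K27me3 staining is needed to accept a genotype. Expansion will go ahead in XAF as planned.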